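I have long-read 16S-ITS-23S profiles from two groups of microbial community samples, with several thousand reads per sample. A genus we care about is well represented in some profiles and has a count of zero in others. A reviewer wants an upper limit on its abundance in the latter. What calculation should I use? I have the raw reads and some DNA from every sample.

Your counts alone cannot supply that limit, so plan on using some of the DNA.

Zero reads out of N gives a 95% bound near 3/(N × r). Here r describes how well the organism is recovered compared with the community overall. The familiar 3/N silently sets it to one. Yet long-amplicon workflows can return nothing for a genus holding a tenth or more of a sample, while reporting that genus elsewhere. Neither your depth nor your positive profiles tell you r in the negatives.

1. **Check the workflow.** The evidence is limited and differs across laboratories, so process a defined mixture exactly as you did the samples and see whether all its members emerge. Choose strains from your habitat if you can, since success vouches for no others.
2. **Check the software.** Assign taxonomy to reads that have not been length-filtered or denoised, and examine unassigned variants and neighboring genera. You may find the missing reads there. If you don't, amplification could still have failed.
3. **Measure again with different primers.** Spend most of your effort here. Assay the same DNA by short-read 16S sequencing, or by targeted qPCR paired with total bacterial qPCR. Include extraction blanks and material known to contain the genus.
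4. **Let that measurement decide.** A signal well above the blanks overturns the zero. A negative lets you cite that assay's validated detection limit, converted to a fraction of total 16S copies.
5. **Lacking confirmation, decline to give a percentage.** State each sample's read count and tell the reviewer: "We did not detect the genus by 16S-ITS-23S sequencing. Because abundant taxa can escape this technique, we cannot infer that it was absent or scarce."

When comparing your groups, present prevalence as a minimum, and note that any missed genus raises the apparent shares of the others.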